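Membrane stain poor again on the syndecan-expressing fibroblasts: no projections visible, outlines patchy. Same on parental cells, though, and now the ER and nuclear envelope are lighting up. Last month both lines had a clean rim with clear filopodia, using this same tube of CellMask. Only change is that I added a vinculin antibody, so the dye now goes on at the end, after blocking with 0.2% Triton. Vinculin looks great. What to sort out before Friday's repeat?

The Triton is almost certainly responsible. It extracts the plasma membrane and lets CellMask into the cell, where it labels the ER and nuclear envelope. Moving the dye earlier won't solve this, because the stain doesn't survive permeabilization either.

For Friday, I'd switch to fluorescent wheat germ agglutinin (WGA):

1. Fix in warm 4% PFA for 10 to 15 minutes and wash gently.
2. Apply WGA at about 5 µg/ml in HBSS for 10 minutes, before any detergent, so that it labels only the surface.
3. Wash, then fix again for 5 minutes to help hold it in place.
4. Permeabilize, block and stain for vinculin as before. Block with BSA, since serum glycoproteins can bind WGA.

Try spare coverslips of both lines beforehand, alongside CellMask using last month's protocol without Triton. A clean CellMask rim confirms the diagnosis and shows what WGA should pick up. Check both lines because syndecan expression could alter surface glycans and therefore WGA brightness.

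If WGA misses the fine projections, image CellMask first in a gridded dish, then permeabilize, stain for vinculin and find the same cells again. Sister coverslips are simpler if you don't need both readouts in one cell. Phalloidin also works after Triton, provided you only need actin-rich filopodia.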